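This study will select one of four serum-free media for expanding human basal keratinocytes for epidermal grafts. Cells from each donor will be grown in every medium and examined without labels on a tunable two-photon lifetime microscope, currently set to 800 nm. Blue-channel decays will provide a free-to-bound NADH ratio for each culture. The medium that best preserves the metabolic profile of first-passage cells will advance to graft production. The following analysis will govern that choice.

Before ranking media, we will test what the slow decay represents. Keratin, at about 1.5 ns, can masquerade as bound NADH in an excellent biexponential fit, so the ranking could reflect keratin content. Because interference climbs steeply from about 780 nm, we will acquire at 720–750 nm. We will also sweep 725–810 nm, treating a lifetime rise in keratinocytes but not fibroblasts as a warning. Keratin immunoblots and, where feasible, keratin 14 silencing against a non-targeting control will probe remaining interference. If keratin differs among media, selection will require an independent metabolic assay.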